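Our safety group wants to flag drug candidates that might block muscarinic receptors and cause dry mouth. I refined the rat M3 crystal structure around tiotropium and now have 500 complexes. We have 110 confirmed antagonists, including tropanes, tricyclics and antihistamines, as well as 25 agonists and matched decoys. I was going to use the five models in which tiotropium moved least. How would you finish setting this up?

I would widen the selection first. Those five may be good at finding tiotropium's relatives yet miss your tricyclics, and could even trail the crystal. A displaced or flipped ligand sometimes leaves a more useful pocket, and you can only find out by docking.

Keep about 25 complexes on the equal-weight sum of normalized docking and protein-quality scores. Convert their residue contacts into interaction fingerprints and build a hierarchical tree using Jaccard distance, which is one minus the shared fraction of all contacts found in either model. Cut near 0.6. Then take the leading model from every branch, however strange its pose and even if it has no neighbors.

Dock your antagonists, agonists and decoys into those and the crystal three times, keeping each compound's best score. Compare how early antagonists appear relative to each other set. At 1%, 5% and 10%, divide each family's recovered fraction by the fraction selected, and favor broad coverage for safety work.

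This approach has had little testing across receptors and programs, so save some antagonists for a final independent check.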